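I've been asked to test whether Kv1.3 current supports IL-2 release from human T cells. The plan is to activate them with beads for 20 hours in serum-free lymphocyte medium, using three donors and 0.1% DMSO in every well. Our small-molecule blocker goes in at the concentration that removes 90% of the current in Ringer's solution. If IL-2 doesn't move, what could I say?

The solvent is the obvious thing to query, but it's matched across all wells. What bothers me more is that we're borrowing a dose from a simple salt solution for a long stay in a complex mixture. Ingredients can take up a compound or hasten its decay, leaving the target less inhibited than the label on the tube implies.

For me, that would mean Kv1.3 still conducting in the lymphocyte medium, IL-2 looking normal, and my wrongly writing that the channel is dispensable. I don't know that this blocker weakens, so it's only a suspicion. But leaving out serum doesn't guarantee anything: a channel blocker can lose much of its effect within minutes in serum-free medium. The evidence for that is narrow and the cause unproven, so I have no correction factor to apply.

I need to patch with the incubated medium itself. I'll make a series from the Ringer's dose to a few tens of times higher, each in fresh Ringer's, in medium warmed for 15 minutes, and in medium left with cells for 20 hours. I'll measure Kv1.3 block against matching drug-free solutions. If the original dose holds up, I'll keep it. If it fades, I'll extend the IL-2 series to one that holds, and check any suppression with a second blocker and cell counts. Unchanged IL-2 counts against the current only at a dose with strong block verified this way. Otherwise I'll write "inconclusive".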